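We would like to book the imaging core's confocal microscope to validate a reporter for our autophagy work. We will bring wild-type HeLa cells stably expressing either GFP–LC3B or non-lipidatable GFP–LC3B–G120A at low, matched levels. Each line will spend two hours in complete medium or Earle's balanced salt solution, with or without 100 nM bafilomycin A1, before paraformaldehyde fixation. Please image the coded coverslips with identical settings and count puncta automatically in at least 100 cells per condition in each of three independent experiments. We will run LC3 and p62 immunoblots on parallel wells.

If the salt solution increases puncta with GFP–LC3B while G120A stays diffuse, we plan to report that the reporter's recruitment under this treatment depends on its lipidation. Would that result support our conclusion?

The claim rests on whether G120A separates lipidation from other ways of forming a bright spot. The mutant lacks the glycine that is joined to phosphatidylethanolamine, but keeps the fold that binds partners such as p62. That makes it a suitable comparison for my main worry, which is that GFP–LC3B can enter protein aggregates without being attached to a membrane. If the salt solution were producing puncta that way, I would expect them in the mutant too. Low, stable expression reduces that risk, and matched levels rule out the mutant looking diffuse simply because there is less of it.

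I also wonder whether the host cells could distort the comparison. In cells with defective autophagy, accumulated p62 bodies can recruit LC3 regardless of lipidation. These are wild-type HeLa cells with working conjugation machinery, and two hours of starvation is a conventional use of this reporter. Their endogenous LC3 should let autophagosomes form in both lines, so a diffuse mutant is unlikely to mean that there was nothing to be recruited to. The parallel blots will help show that both lines responded.

Could processing or counting create the difference? Paraformaldehyde fixation is shared by both lines, and coded coverslips, identical settings and automated counting leave little room for biased scoring. Three independent experiments will show whether the pattern repeats. GFP fades in acidic compartments, and puncta can accumulate through either faster formation or slower clearance, but those issues mainly affect claims about autophagic flux. Your conclusion concerns only what recruitment requires, and the bafilomycin conditions already help with the broader question.

So yes, I am confident that this result would support your conclusion that the reporter's recruitment under this treatment depends on its lipidation. I would go ahead with the booking and the design as written.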